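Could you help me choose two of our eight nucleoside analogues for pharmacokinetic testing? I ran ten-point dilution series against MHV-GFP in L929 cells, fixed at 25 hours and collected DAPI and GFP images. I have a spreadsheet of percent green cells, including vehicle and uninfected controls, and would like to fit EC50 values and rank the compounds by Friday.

Your percentages come from cells that glow, fuse and then lose GFP as they die. Attached, dark syncytia therefore count as uninfected, probably most at low doses and in vehicle, which can distort your EC50s.

Rescore before fitting. Detect syncytia as clusters of DAPI nuclei, checking cutoffs against hand-marked examples and equally dense uninfected wells. Report them beside GFP area and cell number. Score the fraction of nuclei that are green or clustered, counting each once, and fit 100 × (vehicle − treated) / (vehicle − uninfected). Favour potent compounds that preserve cells.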